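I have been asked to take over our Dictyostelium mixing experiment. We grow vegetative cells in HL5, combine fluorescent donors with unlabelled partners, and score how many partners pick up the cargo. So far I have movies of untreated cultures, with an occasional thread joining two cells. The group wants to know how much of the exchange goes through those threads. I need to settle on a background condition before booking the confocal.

My background has to lack tubes, so the choice of drug matters most. Latrunculin would be my reflex, but in this amoeba 10 µM latrunculin B makes tubes roughly 25 times more common, perhaps supported by microtubules. They form in 5 µM latrunculin A too. Subtracting that background could erase real transfer.

I will use 50 µM cytochalasin D. Since untreated tubes are scarce, I also need proof that I can see them and suppress them. That means four dishes with equal DMSO: vehicle, cytochalasin D, 10 µM latrunculin B, and both drugs. After 20–60 minutes at 22 °C, I will take live z-stacks without washing, checking brightfield for raised connections. I want about 1,000 cells per condition over three independent runs.

If latrunculin alone gives plenty and both cytochalasin dishes give essentially none, I can calculate vehicle transfer minus cytochalasin transfer. I must call this cytochalasin-sensitive transfer, because engulfment and crawling may also suffer. The evidence is thin and does not establish that transfer falls, so I will also try filming cargo crossing a tube.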